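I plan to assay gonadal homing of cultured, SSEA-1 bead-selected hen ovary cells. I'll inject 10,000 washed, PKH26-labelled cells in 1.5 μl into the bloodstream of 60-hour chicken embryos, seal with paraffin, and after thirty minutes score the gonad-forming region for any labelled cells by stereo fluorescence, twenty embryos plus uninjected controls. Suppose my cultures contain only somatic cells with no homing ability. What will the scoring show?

Let's follow 10,000 cells with no homing ability into the circulation. At 60 hours, the heart carries them round within minutes, and cultured somatic cells, being large and sticky, lodge in small vessels. The gonad-forming region lies beside the dorsal aorta, among the fine vessels where circulating germ cells themselves are first arrested.

How much passive trapping would spoil our score? We need just one visible cell or clump. If only 0.1 to 1% lodge there, as a rough estimate, we get 10 to 100 bright cells per embryo. A stereo microscope cannot reliably tell cells inside vessels from those that have entered tissue, and thirty minutes is too short for real colonisation, which takes hours to days. Uninjected controls only tell us about autofluorescence.

So we should expect labelled cells in the region in most, possibly all, successfully injected embryos, even though none can home. To test homing, we should inject equally labelled fibroblasts as a negative control and, ideally, primordial germ cells as a positive one. We then incubate to about day 6 or 7 and count labelled cells within sectioned gonads against other tissues, co-staining for DAZL or CVH.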